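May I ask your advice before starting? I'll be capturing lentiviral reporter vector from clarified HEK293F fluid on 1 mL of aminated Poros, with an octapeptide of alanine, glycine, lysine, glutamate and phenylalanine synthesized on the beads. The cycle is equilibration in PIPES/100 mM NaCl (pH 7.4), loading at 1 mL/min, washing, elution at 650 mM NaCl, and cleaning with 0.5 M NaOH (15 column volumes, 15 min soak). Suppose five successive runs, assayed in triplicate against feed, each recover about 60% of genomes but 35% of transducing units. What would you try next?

I'd try shortening the vector's time in high salt, by collecting the eluate straight into cold, salt-free buffer to bring it to about 150 mM NaCl.

Recovering 35% of the activity with 60% of the genomes means that activity per genome is only about 58% of the feed's. That suggests particles are coming off damaged, and lentiviral envelopes tolerate 650 mM NaCl poorly.

Could the hydroxide be degrading your peptide? If that were driving the loss, recovery should slide as the cleanings accumulate. Your first and fifth runs agree, and losing ligand would mainly cost you particles rather than activity per particle, so I'd leave the cleaning alone.

For the comparison, split a fresh eluate, dilute half immediately, hold the rest for your usual time, and titer both at matched final salt. If prompt dilution moves transducing recovery toward 60%, adopt it. If it helps only partly, try steps at roughly 400 and 500 mM to find the lowest salt that still releases the vector.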